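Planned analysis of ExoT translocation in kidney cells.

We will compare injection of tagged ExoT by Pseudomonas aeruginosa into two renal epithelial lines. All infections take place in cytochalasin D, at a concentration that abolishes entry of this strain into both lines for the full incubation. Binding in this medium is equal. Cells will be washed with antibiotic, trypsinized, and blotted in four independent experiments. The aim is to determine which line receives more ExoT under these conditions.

Trypsin-resistant effector is an unreliable measure of injection when host lines internalize different numbers of bacteria, because effector from those bacteria is protected too. In this design, entry is abolished in both lines throughout infection. Unequal uptake therefore cannot produce a difference between the bands, and we will use the standard comparison without adding internal and external counts.

Samples from both lines will be run on the same membrane, with a dilution series to confirm a linear response. Uninfected cells will define background, and a translocation-deficient control will confirm that washing and digestion remove surface material. Each ExoT value will be normalized to host protein loading.

The outcome will be the log ratio of normalized signal between lines, calculated within each experiment. We will report the mean, converted back to a fold difference, with its 95% confidence interval and all four individual values.

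Given equal binding, a reproducibly stronger band will be read as greater injection into that line. The conclusion will be stated for the cytochalasin-containing medium in which it was measured.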